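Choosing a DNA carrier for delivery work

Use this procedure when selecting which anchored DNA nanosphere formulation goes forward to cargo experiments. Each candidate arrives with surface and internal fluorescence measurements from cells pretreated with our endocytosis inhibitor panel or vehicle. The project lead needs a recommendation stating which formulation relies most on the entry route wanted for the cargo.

Internal fluorescence is the outcome of two events: a carrier attaches from the medium, and the cell takes it in. Inhibitor pretreatment can reduce both, including when attachment uses cholesterol or click chemistry. Expect both signals to be below vehicle. A formulation with easily disturbed anchoring can otherwise pass for one with strong pathway dependence.

1. Confirm that doses were titrated against cell health and binding. A modest increase in dose can stress cells and disrupt attachment.

2. Confirm that buffer and treatment order matched, and check anchor loading with a fluorescent complementary strand. Differences here change how much carrier is available to enter.

3. Verify the staining. Fixed cells should have had external biotin saturated with one streptavidin colour before permeabilisation and a second colour. Unpermeabilised controls must be nearly blank in the second, or outside carriers are being counted as inside.

4. Calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal from background-subtracted values per cell. Use each formulation's own vehicle, because baseline binding and dye brightness differ.

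5. Shortlist candidates whose I is well below S. Give this comparison the most weight, since parallel decreases may reflect lost attachment alone.

6. Titrate each shortlisted carrier on vehicle cells and plot internal against surface signal. Favour those whose inhibited samples lie furthest below their curve in relative terms. I/S alone can misrank them because uptake is not proportional to binding.

7. Test the leader with another attachment chemistry, without anchors, and for binding at 4 °C. These checks help distinguish anchor effects from route effects.

Report S beside I in the recommendation. The expectation of binding loss has a small evidence base, and these controls are reasoned rather than validated. Other cells, or carriers bound before inhibition, may show surface accumulation.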